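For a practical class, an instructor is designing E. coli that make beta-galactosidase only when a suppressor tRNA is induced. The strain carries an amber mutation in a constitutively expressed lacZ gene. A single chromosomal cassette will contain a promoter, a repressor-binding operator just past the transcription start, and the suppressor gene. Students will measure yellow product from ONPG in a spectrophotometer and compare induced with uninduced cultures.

Question 1. What RNA will the cassette make, and how could that affect the assay?

It makes a tRNA with operator RNA attached to its 5′ end. It is natural to expect RNase P to remove this as it does ordinary leaders, yet the extension can destroy suppressor activity. Both cultures would then give only background color.

Question 2. How should the instructor build it?

The operator stays where repression requires it. Next come a hammerhead ribozyme, the mature tRNA, a processable 3′ trailer and a terminator. The ribozyme's 5′ arm must base-pair with the beginning of the tRNA. Above all, self-cleavage must occur just before the tRNA's first nucleotide, so that junction can contain no extra bases.

Question 3. What is uncertain, and how can the class check?

Rescue is established for only one promoter and tRNA pairing. Why host processing fell short is unknown, and using a native leader instead is untested. Students should assay cassettes with an active, an inactive and no ribozyme under both conditions. Inducible color from the active version alone indicates cleavage-dependent rescue. A constitutive suppressor shows whether this lacZ allele is suppressible.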